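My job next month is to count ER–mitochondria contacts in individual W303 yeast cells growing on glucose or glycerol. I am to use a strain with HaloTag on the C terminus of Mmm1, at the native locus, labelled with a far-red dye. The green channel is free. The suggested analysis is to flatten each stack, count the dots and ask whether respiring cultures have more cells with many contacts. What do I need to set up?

The tag is on Mmm1's C terminus, and the background is W303. That combination gives foci away from mitochondria in about a quarter of cells, with no detectable partners from the ERMES tether. Such dots could push a cell into my high-count group. I can't assume the frequency is equal on both carbon sources, so I can't expect the error to cancel. HaloTag on Mmm1 also slightly impairs respiratory growth, which matters on glycerol.

My best move is to tag Mdm12 or Mdm34, C-terminally at its own locus. Both yield about as many foci as Mmm1, with no evident growth penalty. Mdm12 is known to stay on mitochondria with its partners in log-phase, wild-type W303, though that doesn't promise zero strays.

Before using the existing strain at all, I need a green matrix marker bright enough to show the smallest mitochondria, or I'll reject good contacts. Then I'll record about 100 live cells per medium, through their full depth, at 0.2–0.3 µm intervals. I won't flatten the stacks, because a dot above a tubule would appear to be on it. I'll go through the slices and accept dots bordering the matrix signal, since the tether is on the surface. Plausible mean counts or good overall overlap with another subunit wouldn't settle this.

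Where a medium gives essentially no strays, the old reporter is usable for locating contacts. Where strays appear, I'll switch and put the replacement through the same inspection. If I'm required to keep Mmm1, I'll first try scoring only dots on mitochondria, ideally backed by a second tagged subunit. I could lose faint real sites that way, so I'd state what share of dots I dropped and what share of cells had strays.

With a month available, I'll start building the Mdm12 strain with green mitochondria now.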